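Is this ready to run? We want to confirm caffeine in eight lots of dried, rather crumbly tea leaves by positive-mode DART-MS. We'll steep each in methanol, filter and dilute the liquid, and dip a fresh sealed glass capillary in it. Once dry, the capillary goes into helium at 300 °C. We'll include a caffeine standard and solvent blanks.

Crumbly leaves and an uncovered sample in a gas jet do make me pause. Dried leaf held directly in the stream can scorch and send particles into the inlet, where they may add their signal to later lots. For that to happen, though, there must be fragments or droplets for the gas to pick up.

Your leaf solids stay behind at the filtration step, and drying the capillary leaves no drop to blow off. All that meets the helium is a thin film on glass, from which caffeine desorbs readily. That is a standard way of introducing a sample to DART.

Go ahead as written. Present each capillary at the same position, look for protonated caffeine at m/z 195.088, and compare it with the standard and blanks you've already planned.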